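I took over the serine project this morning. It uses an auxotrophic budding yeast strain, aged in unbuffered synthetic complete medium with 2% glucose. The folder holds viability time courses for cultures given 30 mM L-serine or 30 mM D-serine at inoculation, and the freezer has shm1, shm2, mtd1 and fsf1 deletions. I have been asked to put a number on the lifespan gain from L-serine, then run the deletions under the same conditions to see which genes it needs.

I can't get the total gain from this folder, because nothing in it is untreated. At 30 mM, I should expect D-serine to extend lifespan too, by less than L-serine. Subtracting it gives me only the stereospecific advantage.

So my first job is a new run with untreated cultures and both isomers at 5, 10, 20 and 30 mM, in triplicate. For every dose I'll calculate differences in mean lifespan with confidence intervals: L minus untreated for the requested number, D minus untreated for activity in the control, and L minus D for stereospecificity. I expect D to match untreated at 5 mM and reach a plateau above it from 10 mM. The evidence behind that expectation is narrow, so our own curves must set the threshold.

Could I justify the old baseline with a quicker test? I'll check whether D-serine rescues a serine biosynthesis mutant in dropout medium, but failure only means that it can't stand in for the nutrient. It could still be degraded or act elsewhere. I'll also measure pH and acetic acid separately, but survival can improve with no pH change. Neither test replaces untreated flasks.

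The mutant request worries me for a related reason. At 30 mM, the fsf1 deletion will probably respond strongly, and I'd dismiss a gene that is needed at 5 mM. I'll start all four deletions at a dose where only L works, expecting them to lose the benefit, and then work upward. Each gets its own untreated baseline, since it may already be long-lived. Each also gets a glucose-restricted culture to show that its lifespan can still be extended.

I don't know how D-serine acts, or whether high-dose L-serine shares that action. I'll add an osmolarity-matched control, and redo the titration if we ever buffer the medium or transfer cells to water.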